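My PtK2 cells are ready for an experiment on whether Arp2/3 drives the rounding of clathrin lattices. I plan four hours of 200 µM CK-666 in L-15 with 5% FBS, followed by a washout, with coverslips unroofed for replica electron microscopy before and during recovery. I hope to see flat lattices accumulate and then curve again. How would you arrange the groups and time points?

Fix the starting condition before choosing time points. With 5% FBS, many branched networks will outlast the drug, leaving only a weak block to reverse.

Precondition the cells for about 18 hours in DMEM with 0.1% FBS, and cut the FBS in your four-hour treatment to 0.1% too. Prepare a parallel starved series with 0.2% DMSO, plus a reference kept in 10% FBS. Low serum causes some flat lattices to accumulate on its own, so the starved series is your comparator.

For time zero, go directly into ice-cold unroofing buffer with phalloidin, sonicate and fix. Shift the remaining coverslips of both series into warm L-15 with 10% FBS, since restoring serum could itself alter shapes. Sample every 30 seconds for at least two minutes, by which time shapes may be nearly normal.

Begin the analysis by scoring the proportion of lattices contacting branched actin. At time zero, most drug-treated lattices should be free of it while controls retain it. If it is still common, an unchanging time course cannot exclude a role for Arp2/3.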